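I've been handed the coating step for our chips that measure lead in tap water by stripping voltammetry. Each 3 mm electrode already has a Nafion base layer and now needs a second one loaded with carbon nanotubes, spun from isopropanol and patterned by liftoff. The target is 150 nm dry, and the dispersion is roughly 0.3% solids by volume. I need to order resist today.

That 150 nm is what remains after nearly everything evaporates. Dividing by 0.003 gives about 50 µm of liquid, so a seemingly generous 1.5 µm resist would stay flooded, and the coating could set as one skin that drags pads off. I'll order AZ 4620 and pattern it 15–20 µm deep, so the walls should surface while the dispersion still flows and leave each pad separate. Only one lab's experience backs that height, so I'll lift off a coupon first and look for missing or joined pads.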